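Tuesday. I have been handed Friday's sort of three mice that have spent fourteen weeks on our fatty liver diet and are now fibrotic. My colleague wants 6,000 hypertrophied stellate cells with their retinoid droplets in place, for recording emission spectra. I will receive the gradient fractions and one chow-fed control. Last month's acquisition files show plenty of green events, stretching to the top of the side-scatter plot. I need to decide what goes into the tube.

If I simply grabbed the top of that plot, I would report excellent fluorescent purity while handing over mostly opaque cells with a diffuse glow. They look damaged, though nobody has established why. What I want is the medium-scatter band, so my gate needs a lid.

I will switch side scatter to linear, since log squeezes the bands together, and read it off the 561 nm laser to keep 488-excited droplet fluorescence out. Green stays on log, with its floor above the chow control and the dim events.

I cannot borrow another machine's numbers, and preparations vary a lot. I will sort a little of the medium and high bands first, then count 150 cells of each under phase and green fluorescence. Only cells glowing in separate droplets count as intact. The lid goes where opaque cells take over.

Even then, I expect roughly half to be usable. Assuming 80% recovery until I measure it, I need at least 6,000/(0.5 × 0.8) = 15,000 events. We must record on Friday itself, picking intact cells by eye.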